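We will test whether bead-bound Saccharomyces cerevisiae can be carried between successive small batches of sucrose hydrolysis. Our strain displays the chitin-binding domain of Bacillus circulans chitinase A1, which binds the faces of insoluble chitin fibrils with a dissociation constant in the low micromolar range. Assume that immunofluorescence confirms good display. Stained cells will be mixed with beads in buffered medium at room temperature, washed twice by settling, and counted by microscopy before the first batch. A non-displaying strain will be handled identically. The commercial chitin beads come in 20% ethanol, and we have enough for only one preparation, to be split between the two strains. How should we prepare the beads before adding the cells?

The beads arrive in 20% ethanol, both around them and inside their pores. Pouring off the storage liquid would leave that internal share to leak into the cell suspension, where it could stress the yeast or disturb staining. A few buffer exchanges, with time for diffusion, should reduce it to a trace. Beads can disappear into the pipette at each exchange, so with only one preparation I would leave a little liquid above the bed.

Next the beads meet the cells. The domain recognizes insoluble chitin, which is already what they offer, so no activation is needed. Harsh alkali could convert some of it to chitosan, drying could collapse the structure, and grinding would create fragments that leave with the washes. Yeast will reach mainly the outer surface, but that limits capacity without preventing a test of carryover.

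Micromolar affinity might let a single domain escape during washing. A well-displaying cell should make many contacts at once, however, so I expect it to hold under gentle mixing. The domain could also bind chitin on the yeast themselves, although that is scarce and mostly buried or confined to bud scars. Any resulting clumps might settle with the beads, but microscopy can distinguish them from attached cells.

The stain travels into the mixture too. A chitin stain such as calcofluor could transfer to the beads and obscure the count, which is a matter of dye choice and needs no bead treatment. Cells that are merely trapped or sticking nonspecifically should appear in the non-displaying control, so I see no reason to block the surface. Later, neither sucrose nor its products, glucose and fructose, should compete appreciably for the domain.

I would wash the whole lot four times by settling, each time in about ten bed volumes of the buffered binding medium, with five minutes of gentle mixing at room temperature. I would then keep the beads wet and divide them equally between the strains. My one precaution is to resuspend immediately before each transfer with a wide-bore tip, so both receive comparable beads. I am confident that this ordinary preparation is sufficient.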